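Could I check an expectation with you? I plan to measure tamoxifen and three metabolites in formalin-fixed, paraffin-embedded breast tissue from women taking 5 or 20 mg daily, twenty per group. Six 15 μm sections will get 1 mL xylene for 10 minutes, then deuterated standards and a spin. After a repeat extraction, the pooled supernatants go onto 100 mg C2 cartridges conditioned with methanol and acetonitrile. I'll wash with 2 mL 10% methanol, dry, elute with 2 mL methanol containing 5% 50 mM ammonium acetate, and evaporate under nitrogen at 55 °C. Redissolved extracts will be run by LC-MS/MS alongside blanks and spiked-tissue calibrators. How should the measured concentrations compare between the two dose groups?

Tamoxifen exposure is approximately proportional to dose over this range, and at steady state tissue concentrations of the drug and its main metabolites broadly follow those in plasma. The starting expectation is therefore a fourfold difference, provided that preparation preserves it.

The step most open to doubt is loading xylene onto C2. Hydrophobic retention will be negligible in that solvent, so the analytes might pass through with the wax. However, short C2 chains leave the silica's residual silanols accessible, and tamoxifen and its usual metabolites are amines that bind these sites well from a nonpolar solvent. Nanogram amounts are far below the capacity of 100 mg of sorbent. The 10% methanol wash is too weak to remove such lipophilic bases, while methanol with ammonium acetate competes for the silanols and releases them. The sequence is chemically coherent, and the compounds are not appreciably volatile at 55 °C. The deuterated standards also enter before the cartridge, so even substantial losses there would be corrected. They would spoil the comparison only by pushing signals below quantification, which the low calibrators would reveal.

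Drug leached during fixation and embedding, or left behind in the sections, is not corrected by those standards. This could appreciably lower absolute values relative to fresh tissue. To change the comparison, though, the fraction lost would have to differ by dose, and partitioning at these trace levels should remove similar fractions from similarly processed blocks.

The 20 mg group should therefore show roughly four times the concentrations of the 5 mg group, for tamoxifen and each metabolite. Individual values may overlap, particularly for endoxifen and 4-hydroxytamoxifen, which depend on CYP2D6 activity, and the scarcest metabolite may approach the quantification limit at 5 mg. The results should be reported as concentrations in embedded tissue.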